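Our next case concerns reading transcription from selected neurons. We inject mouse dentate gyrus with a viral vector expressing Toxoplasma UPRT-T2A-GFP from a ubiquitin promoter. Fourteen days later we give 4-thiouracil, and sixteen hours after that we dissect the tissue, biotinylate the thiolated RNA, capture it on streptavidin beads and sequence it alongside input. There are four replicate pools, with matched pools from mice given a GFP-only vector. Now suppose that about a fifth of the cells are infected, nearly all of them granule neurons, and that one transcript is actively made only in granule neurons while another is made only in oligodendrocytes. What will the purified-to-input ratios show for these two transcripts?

Input contains RNA from every cell, whereas capture favours RNA recently made in cells expressing UPRT. Although the ubiquitin promoter is broadly active, infection here is almost confined to granule neurons, so they should supply most of the labelled RNA.

Oligodendrocyte RNA could still appear through bead sticking, weak endogenous thiouracil incorporation or transfer of labelled nucleosides between cells. To erase the contrast, those routes would have to label or recover it about as efficiently as granule RNA. That is unlikely with a fifth of the cells expressing an efficient salvage enzyme, and the GFP-only pools measure the first two routes. Turnover also matters, since stable transcripts label less completely, but sixteen hours should label an actively made message substantially.

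The granule transcript should therefore be enriched, with a normalised purified-to-input ratio above one, and the oligodendrocyte transcript should be clearly depleted, though not absent. The enrichment will probably be modest, roughly 1.5- to threefold, because uninfected granule neurons also contribute that transcript to input. Its size depends mainly on the share of tissue RNA coming from all granule neurons, so the one-fifth infection rate does not imply a fivefold gain.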